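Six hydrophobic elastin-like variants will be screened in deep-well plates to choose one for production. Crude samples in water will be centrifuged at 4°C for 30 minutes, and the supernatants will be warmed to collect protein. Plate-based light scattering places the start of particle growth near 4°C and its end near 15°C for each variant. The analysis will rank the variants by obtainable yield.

A ranking from this single spin could understate obtainable yields. Barely aggregating protein remains mostly suspended, but losses accumulate with time, potentially from roughly a fifth to a third. Those proportions are unverified for plate rotors.

We will therefore spin separate plates for 2, 10 and 30 minutes and calculate pelleted target ÷ total target from gels, correcting for dilution and volume. Each variant will be ranked at its shortest adequate clarification time. This adjustment takes priority over adding urea, which at 4 M can block the subsequent heat-driven precipitation.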